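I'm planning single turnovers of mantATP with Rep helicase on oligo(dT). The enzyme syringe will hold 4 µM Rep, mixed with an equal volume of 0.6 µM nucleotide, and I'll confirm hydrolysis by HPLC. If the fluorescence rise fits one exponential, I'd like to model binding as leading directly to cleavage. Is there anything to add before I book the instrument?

Add a mantADP affinity measurement and a second analog. One label can miss a phase that another reveals, as limited evidence shows for PcrA, so check this for Rep.

Measure Kd on Rep-DNA and estimate retained product as [E]/([E] + Kd), using your mixed concentration of 2 µM. Escaping product might hide a rise, though mant could also simply be insensitive. Choose a second hydrolyzable analog whose diphosphate stays bound.

Should a slow phase emerge, place it before cleavage only if it survives with same-label ATPγS under verified negligible hydrolysis. Don't exclude an intermediate on one exponential.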